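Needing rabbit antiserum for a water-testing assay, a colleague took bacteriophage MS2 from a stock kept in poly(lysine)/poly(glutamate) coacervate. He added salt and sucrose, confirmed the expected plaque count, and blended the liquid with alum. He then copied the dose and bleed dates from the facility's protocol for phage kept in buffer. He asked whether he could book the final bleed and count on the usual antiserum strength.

He should plan for a weaker antiserum and wait for a test bleed before booking. Plaques show that the phage can infect bacteria, but they do not show how well it will immunize a rabbit. His mixture still carries the storage polypeptides, which may obscure capsid epitopes or compete with phage for alum. He should not count on poly(lysine) to strengthen the response.

Since he only needs a reagent, the simplest course is to use phage that has always been in buffer. If he must use this stock, he can try separating the phage from the polymers before adding alum, although that remedy is unvalidated. He should then pilot it alongside free phage, with both unheated and matched for capsid and alum doses. Serial dilutions of the sera against native MS2 will give a ratio of geometric mean IgG titers, whose lower confidence limit should exceed his preselected minimum.

Applying this expectation to MS2 is a cautious extension from sparse evidence on another nonenveloped virus. Only his own sera can show whether a shortfall occurs and how large it is.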